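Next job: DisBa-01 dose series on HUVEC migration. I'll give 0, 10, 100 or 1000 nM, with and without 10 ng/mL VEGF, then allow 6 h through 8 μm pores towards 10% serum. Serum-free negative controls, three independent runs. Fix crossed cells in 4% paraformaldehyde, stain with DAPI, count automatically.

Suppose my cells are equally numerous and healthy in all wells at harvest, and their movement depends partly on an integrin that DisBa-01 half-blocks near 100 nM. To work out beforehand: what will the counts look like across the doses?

With cell number and health equal, the counts should follow the ability to cross the membrane. Simple binding with half-blockade near 100 nM gives roughly 9%, 50% and 91% inhibition of the integrin at 10, 100 and 1000 nM. Only part of the movement depends on that integrin, so even full blockade leaves some migration.

One possible distortion is that DAPI stains nuclei on both faces of the membrane, and counting both would flatten the curve. The plan specifies crossed cells, however, and the usual wiping of the upper face secures that. Another is that 10% serum is already a strong attractant and could leave little room for VEGF to add anything. That may narrow the difference between the two series, but would hide inhibition only if nearly all cells crossed even when treated, which is unlikely in six hours.

The counts should therefore fall with dose towards a floor set by movement that does not need this integrin. As a rough illustration, if half the migration depends on it and responds in proportion to blockade, counts at 0, 10, 100 and 1000 nM will be about 100%, 95%, 75% and 55% of the matching untreated control. The 10 nM effect will probably be lost in the scatter, with the clearest reduction at 1000 nM. VEGF wells should start somewhat higher and also decline, while serum-free controls should be low.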